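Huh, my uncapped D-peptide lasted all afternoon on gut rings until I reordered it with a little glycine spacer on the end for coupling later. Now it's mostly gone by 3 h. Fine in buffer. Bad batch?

I'd suspect the spacer before the batch. Glycine is achiral, so it has no D form, and on an uncapped end it can give gut exopeptidases a foothold even with D-residues nearby, especially with two or more glycines. Such a peptide may last only about twice as long as its L form. Losing just one glycine makes the parent disappear by LC-MS, even if the D-core survives. This doesn't hold for every sequence or preparation, so check yours:

1. Run full-scan LC-MS on your existing samples, since the main fragment may differ from an L form's. Losses of 57.02 Da per glycine, with a shortened product accumulating, would confirm trimming.

2. Compare old and new peptides on the same ring preparation at 0, 30, 60 and 180 minutes, including heat-inactivated rings. If both now disappear, suspect the preparation. If there is loss without fragments, extract the rings to check for binding or uptake.

3. For an N-terminal spacer, add an arm with about 100 µM bestatin, where protection points to aminopeptidases. For a C-terminal one, try 1 mM 1,10-phenanthroline, which inhibits metallopeptidases broadly.

4. If cuts appear within the core, check that the reorder specified D-residues and request chiral analysis. Routine mass and purity checks won't establish stereochemistry.

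For the next order, use a short PEG spacer carrying your coupling handle. Capping the exposed end also helps, but you'd then need another handle, such as an azide. Coupling through the glycine may itself block the trimming, so test the conjugate before discarding this batch.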